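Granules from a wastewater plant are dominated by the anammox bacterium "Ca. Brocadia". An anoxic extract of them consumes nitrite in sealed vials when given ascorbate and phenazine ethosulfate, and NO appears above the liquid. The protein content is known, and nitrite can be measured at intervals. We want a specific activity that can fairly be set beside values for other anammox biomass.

Begin with the fate of the product. NO forms in solution, where it probably inhibits turnover, and then passes into the gas. Its removal depends on the capacity of the headspace and the time needed to reach it.

At equilibrium, the dissolved share is 1/(1 + K × Vg/Vl), where Vg and Vl are the gas and liquid volumes and K, the gas-to-liquid concentration ratio, is roughly 20. Sealing 0.3 mL in a 20 mL vial therefore leaves only about a thousandth dissolved.

Diffusion time is of order L²/D. For a depth L of 1 mm and D near 0.002 mm²/s, this is several minutes. Dilute extract makes only around 1 µM NO per minute, so little should accumulate.

Shaking thus cannot increase capacity, and it only shortens an already brief delay. It has also been observed to lower activity in "Ca. Kuenenia" extracts, so still incubation is the starting choice. That observation is unexplained and narrowly supported. Since this is another organism, compare still and shaken replicates, giving each condition enzyme-free blanks, and adopt shaking only if it raises the corrected rate.

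Next, measured loss is the sum of enzymatic and chemical reduction. Keep the latter small with anoxic 200 mM phosphate at pH 6.2, 1 mM ascorbate and 0.2 mM phenazine ethosulfate, avoiding lower pH or ascorbate beyond 2 mM. Add 20–40 µg/mL protein, start with 0.5 mM nitrite, seal, and incubate at 30 °C in darkness. Leaving out extract, donor or mediator should virtually stop the reaction.

At the anticipated rate, about a tenth of the nitrite disappears hourly. Hence sample across two to four hours, adjusting loading until the decline is clear and linear. Because 1 µM/s equals 1 nkat/mL:

Specific activity (nkat/mg) = (sample rate − blank rate, in µM/s) / protein (mg/mL).

Lastly, NO may be reduced further, but nitrogen is conserved. With ¹⁵N-nitrite under helium, GC-MS should confirm that moles of nitrite lost equal NO + 2 × N₂O + 2 × N₂, including dissolved gas from Henry's law. Ammonium formation should be negligible.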